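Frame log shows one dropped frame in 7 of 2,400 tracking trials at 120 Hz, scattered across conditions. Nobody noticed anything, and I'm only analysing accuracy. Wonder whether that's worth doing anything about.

No, you can keep all the trials and carry on. Seven out of 2,400 is about 0.3%, and a dropped frame at 120 Hz just leaves one image on screen for an extra 8.3 ms. That's negligible over seconds of tracking, particularly with accuracy as your only measure and no clustering by condition. Even if all seven trials had flipped from right to wrong, overall accuracy would move by only 0.3 percentage points.

Leave the frame logging on, and only look again if drops become much more frequent, come in bursts or collect in one condition. For now, one sentence in the methods covers it: "A single frame was dropped in 7 of 2,400 trials (0.3%); these trials were retained."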